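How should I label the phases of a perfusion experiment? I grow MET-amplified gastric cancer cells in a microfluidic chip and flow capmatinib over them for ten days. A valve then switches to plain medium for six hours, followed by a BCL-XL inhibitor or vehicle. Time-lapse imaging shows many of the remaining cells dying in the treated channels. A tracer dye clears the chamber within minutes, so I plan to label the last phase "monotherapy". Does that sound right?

That label needs evidence that MET was working again. Your dye tracks the liquid, but a target can remain inhibited inside cells bathed in clean medium. You may effectively have filmed a combination treatment.

Run sister chips on the same schedule and lyse them at the switch, at dosing, at the final frame and at intervals over two weeks. Blot phospho-MET and total MET, and call their ratio r. Using untreated parental cells and continuously dosed chips as references, calculate recovery as (r_flushed − r_dosed)/(r_parental − r_dosed). A live ERK reporter will not do, because other receptors can drive ERK while MET is silent.

As soon as recovery approaches one, perfuse the BCL-XL inhibitor with and without capmatinib, count cells against the first frame, and recheck capmatinib tolerance. Death without capmatinib supports your label. If tolerance and sensitivity have both faded, the question stays open.

I know of little evidence on how quickly MET recovers in such chips. For now, use "inhibitor-free perfusion" and mention possible residual suppression.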